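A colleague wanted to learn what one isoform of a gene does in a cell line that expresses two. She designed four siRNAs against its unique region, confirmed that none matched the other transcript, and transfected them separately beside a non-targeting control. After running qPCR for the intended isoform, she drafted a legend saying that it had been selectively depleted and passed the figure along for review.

A sequence check plus target qPCR is the usual validation, but it cannot establish selectivity. The unmatched isoform often moves too, usually less than the target, in a direction that varies by siRNA. She should quantify both isoforms for every siRNA across three independent transfections, using 2^(−ΔΔCt), and report target, sibling and their ratio. Evidence is too limited to predict her shifts, but those recurring beyond control variation are real. If the target falls both absolutely and relative to its sibling, her legend can describe knockdown with a skewed isoform ratio.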